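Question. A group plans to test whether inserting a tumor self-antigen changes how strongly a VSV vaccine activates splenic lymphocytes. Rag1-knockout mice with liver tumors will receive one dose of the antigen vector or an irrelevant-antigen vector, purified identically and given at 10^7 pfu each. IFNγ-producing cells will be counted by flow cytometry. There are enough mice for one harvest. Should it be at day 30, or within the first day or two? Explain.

Model answer. Unequal preparations would be the usual concern, but dose and purification are matched.

An early, single endpoint can also mislead, by recording a late developer as incapable. For example, a mutant mouse uterus that becomes receptive a day late seems beyond rescue if given its implantation signal on the normal day. This error requires a slow process that would eventually deliver. In ordinary tumor-bearing mice there is one, since CD8 responses to a VSV-encoded self-antigen can emerge between days 10 and 30.

Rag1 knockouts, however, cannot assemble antigen receptors and have no mature T or B cells. No amount of waiting will produce that response. Their IFNγ-producing lymphocytes are natural killer and other innate cells, which react promptly to virus and then subside. The group should harvest within the first day or two and compare the vectors at the same hour.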